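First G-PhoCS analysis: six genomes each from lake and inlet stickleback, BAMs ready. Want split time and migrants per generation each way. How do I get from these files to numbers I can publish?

You need to build neutral locus alignments, fit a two-population model with migration both ways, and convert the scaled estimates.

Joint call with invariant sites retained, masking poorly covered or unreliable bases as N. Exclude exons and their flanks, repeats, CpGs, sex chromosomes (XIX in threespine), known inversions and strongly selected regions. Choose 2,000 to 5,000 loci of 1 kb, at least 50 kb apart, without requiring polymorphism. Write them in G-PhoCS format with IUPAC heterozygotes and declare the samples diploid. Three or four fish per population keeps runs manageable, leaving the others for replication.

Use broad gamma priors, with mean theta near observed diversity and mean tau based on a plausible split age. Turn on automatic fine-tuning, time a short pilot, then run at least three seeds for roughly 500,000 to a million iterations. Discard burn-in and require ESS above 200 in Tracer and agreement between chains before pooling. Repeat with different priors and without migration.

Undo the output print factors before converting, which is easily forgotten. With mu per site per generation, Ne is theta/(4 mu), and split time is tau/mu generations, multiplied by generation time (usually one to two years) for years. Migrants per generation are m multiplied by the recipient's theta, divided by four, which needs no mutation rate. Bands run from source to target forwards in time. Convert every MCMC sample, then report each run's medians and 95% credible intervals, showing dates across published stickleback mutation rates.

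If either direction exceeds about one migrant per generation, distrust both rates. Size and direction can then change between well-mixed runs, probably because the populations are nearly panmictic. Report high gene flow of unresolved magnitude and direction unless both replicates and simulations support more.

If this pair is postglacial, split time and migration may be hard to separate. Check that posteriors differ from priors and that you can recover known values from msprime simulations matching your data, with both one-way and symmetric migration. Cross-check with fastsimcoal2 or dadi using all twelve fish.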